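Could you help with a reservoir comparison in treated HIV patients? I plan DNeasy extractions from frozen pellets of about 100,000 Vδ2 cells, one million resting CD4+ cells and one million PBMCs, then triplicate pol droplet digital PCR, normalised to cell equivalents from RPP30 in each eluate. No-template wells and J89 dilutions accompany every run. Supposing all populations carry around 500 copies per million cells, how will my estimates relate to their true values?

Let's count molecules first. At 500 copies per million, we have about 50 HIV copies in the Vδ2 pellet and 500 in each larger pellet. Could the smaller input bias the ratio? It may extract less efficiently, but pol and RPP30 are lost together, so normalisation cancels that. A bias would require selective loss of one sequence, which is unlikely.

Sampling matters more. If our triplicates together read roughly a tenth of the extracted material, we count about five copies for Vδ2 and fifty for the others. That gives Poisson errors of roughly 45% and 14%, and poorer recovery could produce occasional Vδ2 zeros.

We also have to consider false-positive droplets. One across the triplicate would add roughly 100 copies per million to Vδ2, against ten for the others. This is minor if the no-template wells are nearly always clean, but matters if they routinely show a droplet each.

With clean blanks, we should expect all three estimates to centre near 500 copies per million, with Vδ2 values scattering over roughly 100–1,000 and the others over 350–650. We should elute the small pellets in less volume, assay most of the eluate, pool the droplet counts and retain zeros when averaging.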